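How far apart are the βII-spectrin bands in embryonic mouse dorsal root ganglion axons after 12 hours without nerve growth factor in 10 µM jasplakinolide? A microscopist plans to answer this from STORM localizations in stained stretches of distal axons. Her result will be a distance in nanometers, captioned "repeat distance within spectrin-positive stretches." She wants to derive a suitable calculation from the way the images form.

Each localization marks a label on spectrin. If bands recur at a distance d, the counts along the axon, n(x), rise and fall with that period. Subtract the mean count to obtain f(x), and define the autocorrelation as C(s) = Σ f(x)f(x + s) / Σ f(x)². A shift of d/2 places bands over the spaces between them and produces a trough. A shift of d aligns neighboring bands and produces a peak, whose position therefore estimates the spacing.

An empty stretch supplies no bands to align, so it has no value of d. This drug does leave occasional stretches without spectrin staining in these neurons. Skipping them would mislead if she were claiming protection of the whole axon, which would require tubulin-based selection and a separate coverage measurement. Her caption, however, concerns only the spacing where spectrin is detectable, so stained stretches are the correct sample.

She should bin at 10 nm, autocorrelate stained 1,900 nm segments, average the curves per axon, and report the position of the first peak beyond zero, expected near 190 nm, under her planned caption.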